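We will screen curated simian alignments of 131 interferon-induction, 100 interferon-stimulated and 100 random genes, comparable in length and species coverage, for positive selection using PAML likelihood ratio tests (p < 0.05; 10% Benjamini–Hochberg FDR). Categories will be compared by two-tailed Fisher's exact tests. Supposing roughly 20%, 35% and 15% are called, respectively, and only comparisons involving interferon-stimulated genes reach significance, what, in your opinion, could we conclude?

You could conclude that, in simians, interferon-stimulated genes show evidence of positive selection more often than either induction genes or random genes, while induction genes are not detectably enriched over background.

The counts would be about 26 of 131, 35 of 100 and 15 of 100. These give p-values of roughly 0.002 for stimulated versus random, 0.01 for stimulated versus induction, and 0.4 for induction versus random.

The larger induction set gives its comparisons slightly more power, but that does not explain the pattern. Fisher's test accommodates unequal groups, and with only 100 induction genes at the same 20%, those two comparisons would give roughly 0.03 and 0.5, leaving both verdicts unchanged at the 0.05 level. Comparable lengths and species coverage also give the categories a similar opportunity for selection to be detected.

The five-point gap between induction and random genes has a rough 95% interval of −5 to +15 points, so a modest enrichment remains possible. The clear excess lies in the stimulated genes, consistent with recurrent pressure from viruses on antiviral effectors.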